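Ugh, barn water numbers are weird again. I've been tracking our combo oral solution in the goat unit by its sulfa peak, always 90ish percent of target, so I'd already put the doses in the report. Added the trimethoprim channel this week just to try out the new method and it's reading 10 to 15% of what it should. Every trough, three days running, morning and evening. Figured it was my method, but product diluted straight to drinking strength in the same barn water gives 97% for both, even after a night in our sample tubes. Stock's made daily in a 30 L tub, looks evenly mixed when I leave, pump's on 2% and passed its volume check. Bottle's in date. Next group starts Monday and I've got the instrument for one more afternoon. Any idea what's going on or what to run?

Trimethoprim is probably precipitating in the stock tub, even though it looks evenly mixed. At 2%, the stock is 50 times drinking strength, a step your 97% check skipped. Trimethoprim dissolves to only about 0.4 g/L in water, so it can drop out once the product's solvents are diluted, while the sulfa salt stays dissolved.

Make stock as usual the day before your instrument slot. Assay both drugs in fresh stock, filtered aged stock from intake height, the pump outlet and a trough. Collect any sediment or intake filter residue, dissolve it in methanol and run that too. Low trimethoprim in aged stock with plenty in the solids confirms it. If the stock and outlet are fine, look for losses in the lines or troughs.

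In the same run, test an overnight jar of weaker stock matched to your pump's highest setting. At 5% you'd need 75 L for the same amount of product, and even that may be too concentrated. The safest option for Monday is mixing at drinking strength in a header tank or the troughs, which your check already supports. Either way, save trough samples to confirm both drugs arrive. Don't acidify the stock, as that can precipitate the sulfa. Clean out the tub's sediment and flush the lines and troughs before reuse, since trimethoprim can linger for days.

Correct the report, because the sulfa peak can't support the trimethoprim doses. Recalculate this week's from trough concentrations and water intake. Mark earlier ones "not determined", noting that delivery may have been far below nominal, and tell the responsible vet that the goats were probably underdosed. Even fully delivered oral trimethoprim may barely reach the blood in ruminating goats, so check plasma before crediting it with an effect.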